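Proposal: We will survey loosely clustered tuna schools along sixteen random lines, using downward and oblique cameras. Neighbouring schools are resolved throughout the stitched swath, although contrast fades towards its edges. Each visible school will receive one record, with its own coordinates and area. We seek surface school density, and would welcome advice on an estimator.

Review: With clustered targets, I ask whether several could be entered as one, which depresses numbers and pads each entry. Sequencing wells meant for one white blood cell, for example, probably gain transcripts from stowaway red cells.

In visual tuna surveys, spotters may subdivide close patches and amalgamate far ones, creating a false fall in detection. Flat school and biomass totals across distance bands would then favour a strip transect. That problem needs a step in which schools are assigned to patches, and this design has none. Every record is one resolved school, wherever it lies.

I recommend a standard detection function, fitted to the schools' perpendicular distances with area as a covariate, and intervals from resampling lines.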